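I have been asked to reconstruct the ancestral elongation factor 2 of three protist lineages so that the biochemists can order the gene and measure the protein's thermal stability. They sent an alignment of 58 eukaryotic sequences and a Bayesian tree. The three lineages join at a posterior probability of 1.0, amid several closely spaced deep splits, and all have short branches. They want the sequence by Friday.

This ancestor is only meaningful if the clade is real. Slow lineages can be left together by retained residues when their faster relatives attract each other, even with perfect support. First I will rank divergence without this tree, counting unique substitutions at nearly invariant columns and parsimony attachments of 100 random sequences, added singly. I will remove anything attracting at least 5% and repeat for about four rounds, since extremes mask moderate divergence. If these three consistently rank slowest, the node is indistinguishable from artifact, and I will reconstruct under alternative topologies before anyone orders genes.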